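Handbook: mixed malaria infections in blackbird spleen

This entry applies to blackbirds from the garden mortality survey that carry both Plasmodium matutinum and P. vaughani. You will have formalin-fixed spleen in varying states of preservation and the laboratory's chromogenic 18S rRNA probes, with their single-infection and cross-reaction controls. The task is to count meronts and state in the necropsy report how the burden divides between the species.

1. **Cut four consecutive sections at 1–2 µm.** Thin neighboring sections sample nearly the same tissue, making their counts comparable.

2. **Assign them to genus, matutinum, vaughani and genus probes.** Never omit the genus slides. The species probes can pass their controls yet together label fewer meronts than the genus probe. With the one probe pair and protocol for which this is known, expect it in about half of co-infected blackbirds with meronts in material like ours.

3. **Hybridize all four together.** Use 1 ng probe per 100 µl overnight at 40 °C. A shared run keeps batch differences out of the comparison.

4. **Count several matching regions.** Record matutinum as A, vaughani as B and the genus average as G. The difference between genus slides shows ordinary scatter. Mark sparse counts inconclusive.

5. **Compare A + B with G before calculating shares.** This step matters most, since dividing by the sum erases missed meronts and could put the wrong species ahead. A close match allows A/(A + B). An excess calls for checking cross-hybridization and genus staining.

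6. **Give ranges for a consistent deficit beyond the scatter.** Enter 1 − (A + B)/G as unassigned. Report A/G to 1 − B/G for matutinum and B/G to 1 − A/G for vaughani. The endpoints give each species none or all of the remainder. This is our first resort, although it is not validated in tissue, and it requires specific species probes and a genus probe that misses essentially nothing.

7. **Leave the cause open.** Lower sensitivity, a divergent rRNA variant and a lineage missed by PCR are all possible. The vaughani slide is often blank, which may mean scarcity or poor detection. When positive, it shows at least as many meronts as the matutinum slide, so do not treat that probe as uniformly weak.

8. **Sign out deficits by the lower bound.** Name a predominant species only if its minimum clearly exceeds half. Otherwise write "predominance undetermined."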